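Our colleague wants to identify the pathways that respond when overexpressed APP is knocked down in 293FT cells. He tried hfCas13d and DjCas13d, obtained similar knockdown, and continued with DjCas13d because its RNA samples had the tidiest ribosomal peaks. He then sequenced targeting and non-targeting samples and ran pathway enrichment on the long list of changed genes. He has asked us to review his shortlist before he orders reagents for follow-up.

This shortlist could credit APP with changes caused by the nuclease. DjCas13d can dysregulate hundreds of genes while ribosomal peaks stay perfect, and hfCas13d tends to be cleaner despite occasional fragments. His selection may therefore have discarded the better tool. The non-targeting control cannot remove the artifact, because collateral cleavage begins with target recognition.

He should hold the order and reopen the enzyme choice. Both enzymes belong in a shared backbone with untargeted mCherry, tested in triplicate with matched APP and control spacers on their respective direct repeats. After 48 hours, he should measure knockdown and background-corrected fluorescence at constant exposure. Dividing each enzyme's APP-guide signal by its own control signal gives retention. With similar knockdown, retention nearer one identifies the cleaner enzyme, subject to an enzyme-by-guide ANOVA interaction and a tag blot of control wells to exclude excess expression.

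Because reporter validation is limited and the pathways depend on this choice, he should also sequence both enzymes in triplicate against their own controls. He can then rebuild the shortlist from the cleaner enzyme, treating changes unique to the dirtier one as suspect.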